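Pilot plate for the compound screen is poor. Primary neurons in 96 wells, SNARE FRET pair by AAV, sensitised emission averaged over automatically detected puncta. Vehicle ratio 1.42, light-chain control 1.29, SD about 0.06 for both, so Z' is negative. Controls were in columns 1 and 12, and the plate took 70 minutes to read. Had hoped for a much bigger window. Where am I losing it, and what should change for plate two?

My best bet is that your light-chain control isn't a true zero, with plate position and drift inflating the noise. With N-terminal tags, cleaving the untagged SNARE clears post-fusion complexes but can leave roughly half the binding in boutons, probably because the other two still pair at active zones. Averaging over puncta selects exactly that signal. Check your images: FRET lost from shafts but retained in puncta points to this, and more toxin won't help.

Your Z' is about −1.8. With a window of 0.13, the SD must fall to about 0.02 just to reach zero, and 0.01 to reach 0.5, so you need to improve both.

Plot the existing ratios against read time, row and acceptor brightness, then work through these:

- Add wells with an assembly-defective partner to find the true floor. If you want compounds that block release, keep the light chain and try scoring shafts, allowing a day or two for their signal to clear.
- Edge effects and drift are the first suspects for the noise, since both controls sat in the wells most prone to evaporation. Fill the perimeter with buffer and scatter 12 or more of each control across the inner 60 wells. Use HEPES-buffered saline, equilibrate the temperature and aim to read within 20 minutes.
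- The raw ratio includes donor bleed-through and direct acceptor excitation, and varies with expression. Add donor-only, acceptor-only and untransduced wells, subtract background, and calculate corrected FRET within a fixed expression range.
- Puncta detection may dilute the signal or select different objects after toxin. Segment on an independent synaptic marker, exclude bright aggregates and take well medians. Cleavage that releases a fluorophore can change which puncta are found.
- The light chain may be incompletely effective, especially if shaft FRET persists. Stain or blot for cleavage, and increase dose or time if it is below about 90%.
- Excess unpaired reporter compresses the window. Titrate the AAVs for low donor expression and roughly two to three times as much acceptor.

Make plate two controls only, and read it twice in opposite directions. A gradient that reverses indicates drift, while one that stays put indicates position. For acute compounds, reading each well before and after addition should remove much of the remaining variation.

If Z' stays below zero, the resting assembled fraction may simply be too small. Try lifetime imaging, or screen with evoked synaptophysin-pHluorin responses and keep FRET for confirming hits.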